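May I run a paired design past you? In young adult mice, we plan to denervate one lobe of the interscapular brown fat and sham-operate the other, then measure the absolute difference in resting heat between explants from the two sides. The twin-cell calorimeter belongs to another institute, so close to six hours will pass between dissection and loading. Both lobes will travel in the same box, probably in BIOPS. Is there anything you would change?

Make that box a 37 °C carrier, and use DMEM. BIOPS normally travels on ice, and six hours in it on ice costs mouse brown fat about half its basal heat. Iced DMEM lowers the output too. Pairing will not protect your result, because halving both lobes also halves the gap between them. An isoproterenol challenge on arrival would give false comfort, as the affected tissue still responds strongly. Warm DMEM largely retains the resting output you want, so immerse pieces from both sides as soon as they are weighed, transport them warm, and load within six hours.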